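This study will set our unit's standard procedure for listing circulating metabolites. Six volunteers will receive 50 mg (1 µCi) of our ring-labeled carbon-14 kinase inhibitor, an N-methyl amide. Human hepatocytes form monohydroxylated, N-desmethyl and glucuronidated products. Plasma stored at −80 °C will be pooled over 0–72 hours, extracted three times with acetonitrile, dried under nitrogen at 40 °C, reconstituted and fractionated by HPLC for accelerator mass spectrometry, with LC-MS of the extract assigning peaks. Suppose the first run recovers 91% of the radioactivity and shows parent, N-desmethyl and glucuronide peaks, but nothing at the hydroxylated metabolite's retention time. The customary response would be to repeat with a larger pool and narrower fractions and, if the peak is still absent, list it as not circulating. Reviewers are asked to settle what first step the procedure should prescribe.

A larger pool and narrower fractions help if the metabolite is scarce or poorly resolved. Accelerator mass spectrometry is already very sensitive, though, and LC-MS should help reveal coelution. Pooling over 72 hours dilutes a brief peak, but that fairly reflects low exposure. The missing 9% could hide a metabolite, although a simple hydroxylated product should extract reasonably well when a glucuronide does. It is also quite possible that the product is conjugated or cleared before much circulates.

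Before accepting that, we should notice that our reference comes from hepatocytes, whereas the plasma metabolite must survive storage, thawing, repeated extraction and warm evaporation. We have not shown that it can. The structure gives us a reason to care, because N-methyl amides are demethylated through hydroxylation of the methyl group. The resulting N-hydroxymethyl amide can persist long enough to be detected, yet can lose formaldehyde during handling to become the N-desmethyl compound.

We don't know that our hydroxyl sits there, and a ring hydroxyl would probably survive. If it does sit there, however, the ring label would simply move into the N-desmethyl peak, leaving recovery at 91%. LC-MS of the same extract would agree, and a larger pool would undergo the same conversion. We would risk both omitting a circulating metabolite and overstating another.

The procedure should first prescribe a stability test through the whole workup. We spike the hepatocyte-derived hydroxylated metabolite into blank plasma, freeze, thaw and process it as usual, and compare it by LC-MS with an equal spike added to blank extract just before injection, looking for its loss and a gain in N-desmethyl. If it converts, we reanalyze study plasma with a cold workup without drying that preserves the spike. If it survives, the customary repeat is justified. I am confident this is the right first step, while conversion itself remains an untested risk.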